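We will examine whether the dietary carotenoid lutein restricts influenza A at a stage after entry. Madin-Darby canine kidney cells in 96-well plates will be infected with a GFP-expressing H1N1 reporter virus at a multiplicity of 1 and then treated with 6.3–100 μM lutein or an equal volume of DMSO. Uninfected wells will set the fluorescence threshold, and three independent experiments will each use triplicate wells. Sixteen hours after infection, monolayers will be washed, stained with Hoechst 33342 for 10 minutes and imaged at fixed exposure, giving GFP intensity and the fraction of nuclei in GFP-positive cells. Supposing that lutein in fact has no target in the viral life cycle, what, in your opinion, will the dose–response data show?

GFP from this reporter accumulates only when a cell supports viral transcription and translation. Intensity therefore tracks viral gene expression, while the fraction of nuclei in GFP-positive cells measures how many of the remaining cells are infected. Adding lutein after infection leaves initial attachment and entry largely untouched, and at a multiplicity of 1, roughly 60% of cells should be infected in the first round.

Both readouts need functioning host cells, so it is reasonable to wonder whether lutein could lower them simply by causing damage. To mimic an antiviral, it would have to kill cells or substantially suppress their protein synthesis within 16 hours. That is unlikely here. Lutein is a generally well-tolerated lipid that partitions into membranes, and an established MDCK monolayer is fairly robust over an overnight exposure. It is also poorly soluble in water, so much of the highest nominal dose will be aggregated or bound to any protein in the medium. Solvent effects are shared with the DMSO controls. Moreover, modest cell loss would remove nuclei along with GFP, having little effect on the positive fraction, and extensive loss would be obvious in the Hoechst images already being collected.

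I therefore expect an essentially flat dose–response from 6.3 to 100 μM. GFP intensity and the percentage of positive cells should both stay close to the DMSO values, with similar nuclear counts across the infected wells and only background fluorescence in the uninfected ones. Individual points will scatter, and a slight dip at the top dose is possible, but there should be no substantial, reproducible decline across the three experiments and no IC50 within the tested range. The design should correctly report that lutein does not restrict post-entry viral gene expression under these conditions.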